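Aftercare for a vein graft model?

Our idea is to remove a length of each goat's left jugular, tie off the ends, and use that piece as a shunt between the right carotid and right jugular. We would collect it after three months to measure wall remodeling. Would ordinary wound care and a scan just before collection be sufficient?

No. Some goats with synthetic shunts on both sides of the neck suffer bilateral jugular narrowing and brain swelling within about a month, requiring euthanasia, though results vary by lab. Should that carry over to your model, narrowing on the right could endanger a goat whose left jugular is already gone.

Check your first animals with jugular Doppler before surgery and weekly, plus daily neurological examinations. Narrowing of the remaining vein or any neurological sign warrants emergency veterinary review. In that case, try a leg vein as the donor for later goats, and keep monitoring.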